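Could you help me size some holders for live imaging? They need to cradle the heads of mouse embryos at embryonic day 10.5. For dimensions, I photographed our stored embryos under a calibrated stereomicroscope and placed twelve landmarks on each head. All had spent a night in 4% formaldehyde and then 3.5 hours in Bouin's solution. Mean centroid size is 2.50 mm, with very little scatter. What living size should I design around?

Design around a centroid size of about 3.4 mm. Your fixation takes roughly a quarter off the head's linear size. Microscope calibration cannot reveal that, and heads that shrink alike still give tight measurements.

Divide by the fraction retained:

Fresh size ≈ 2.50 mm / 0.735 ≈ 3.4 mm.

A customary allowance of 10–20% would leave your holders too small. So would adding back the percentage lost, because the increase needed is about 36%. Centroid size is already linear, so take no cube root. Record the measured value and factor beside the estimate.

The factor rests on limited evidence, and results differ between labs, so check it before ordering. Photograph a few fresh embryos submerged, fix them as before, and photograph them again in the same pose. Using identical landmarks, divide mean fixed centroid size by the fresh mean to get your own factor.

Take the holder's contour from those fresh photographs too. Bouin's distorts shape, and enlarging a fixed outline keeps the distortion.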